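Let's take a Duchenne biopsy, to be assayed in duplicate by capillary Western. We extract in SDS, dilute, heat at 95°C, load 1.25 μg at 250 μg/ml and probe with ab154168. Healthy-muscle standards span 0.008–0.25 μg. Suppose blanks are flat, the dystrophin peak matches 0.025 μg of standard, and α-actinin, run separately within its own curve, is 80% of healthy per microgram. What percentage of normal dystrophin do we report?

I first compare the amounts: 1.25 μg of biopsy protein gives the signal of 0.025 μg of healthy protein, which is 2% per microgram. That peak is about three times the lowest standard and a tenth of the highest, so with flat blanks I am comfortably interpolating, and the detection reagents should not be running out.

My main question is whether loading five times the top standard, and fifty times the matching one, impairs separation or capture on the capillary wall. But 250 μg/ml is only 0.25 mg/ml, an ordinary concentration for this method. SDS binding needs roughly 0.35 mg/ml at that load, which normal sample buffer exceeds. Abundant myosin runs below full-length dystrophin, and actin far below. To turn 2.5% into even 5%, the extra protein would have to hide half the signal, and nothing suggests that. Sample-derived background would not appear in buffer blanks, but a discrete peak at the standard's position is much more likely to be dystrophin, and trace expression is common in Duchenne muscle.

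The α-actinin, measured within its own range, tells me that each microgram contains 80% as much muscle, so I divide 2% by 0.80. I would report about 2.5% of normal dystrophin, normalised to α-actinin, with 2.0% as the uncorrected value.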